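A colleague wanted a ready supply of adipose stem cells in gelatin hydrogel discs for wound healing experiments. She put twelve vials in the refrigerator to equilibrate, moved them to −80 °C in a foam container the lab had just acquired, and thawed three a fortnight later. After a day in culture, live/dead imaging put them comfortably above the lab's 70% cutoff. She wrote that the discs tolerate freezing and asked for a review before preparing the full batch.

The conclusion is premature, chiefly because nobody knows how quickly these vials cooled. Passive containers that all promise 1 °C/min can vary around threefold in cooling time. Damaged cells can also pass a next-day stain and only afterwards fail to multiply, secrete poorly or die.

She should begin with the temperature curve.

1. Put a logging probe rated for −80 °C into a dummy vial with the working volume of freezing medium. Fill the other eleven positions and seal the lid around the lead.
2. Run the entire procedure, refrigerator included, reading every one to five minutes until the temperature levels off. Do this about four times.
3. Plot each run and divide temperature drop by elapsed time over a set interval, since cooling slows near the end. The stretch from −10 to −40 °C should last about half an hour.
4. Check that the decline is gradual and repeatable. Arrival at −80 °C within an hour is a warning. If cooling is too quick, add insulation or thermal mass, or replace the container, and log it again.
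5. Standardize the load, starting temperature and freezer position. Let the slowest run set the minimum wait before transfer to liquid nitrogen.

She should then test the biology.

6. Freeze pilot discs, thaw them and allow a day of recovery. At 24 and 96 hours after thawing, measure dead fraction, cell number, spreading and VEGF alongside unfrozen discs from the same batch.
7. Measure the discs and calculate total cells as density times gel volume. Shrinkage alone can raise density by roughly one to two thirds.

She can scale up if viability holds, growth resumes and VEGF accumulates, even at less than the unfrozen level. The evidence tying late damage to cooling rate is narrow and does not identify an ideal cooling time, so her own pilot should decide whether this container stays.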